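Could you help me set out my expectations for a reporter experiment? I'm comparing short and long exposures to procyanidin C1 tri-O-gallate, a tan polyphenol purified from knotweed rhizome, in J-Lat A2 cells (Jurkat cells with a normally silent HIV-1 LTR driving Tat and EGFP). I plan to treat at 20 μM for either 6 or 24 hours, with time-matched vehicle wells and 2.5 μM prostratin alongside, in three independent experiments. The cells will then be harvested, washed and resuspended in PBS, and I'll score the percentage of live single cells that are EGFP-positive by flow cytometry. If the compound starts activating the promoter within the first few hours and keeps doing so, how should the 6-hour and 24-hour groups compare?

EGFP lags behind promoter activation because it must be transcribed, translated and matured, and Tat feedback takes time to build. At 6 hours, only the earliest responders will have crossed your gate. EGFP is stable for roughly a day, so continued activation will brighten those cells while recruiting others. A tan polyphenol could add background fluorescence, but after washing this should be small beside Tat-amplified EGFP. Prostratin should show a similar rise over time, with vehicle staying low. Expect a clearly higher percentage of EGFP-positive cells at 24 hours, with the 6-hour group at or modestly above its vehicle control.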